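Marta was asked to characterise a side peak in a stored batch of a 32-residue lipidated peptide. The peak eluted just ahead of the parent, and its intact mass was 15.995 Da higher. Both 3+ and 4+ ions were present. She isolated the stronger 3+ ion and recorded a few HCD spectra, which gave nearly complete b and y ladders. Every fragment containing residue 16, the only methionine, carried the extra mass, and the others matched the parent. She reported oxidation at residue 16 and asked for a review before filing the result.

Marta's assignment is sound, and she can file it.

Her choice of 3+ would deserve a second look if she were locating a D-residue. An epimer has the same fragment masses as the all-L peptide, so its site must be read from intensities, as a gain in normalised doubly charged y ion signal about one or two bonds C-terminal to a central D-residue. In a long peptide like this, that gain can appear from 4+ and be absent from 3+, even when 3+ gives a full ladder.

Here the side peak is heavier by one oxygen atom. The position is recorded in the fragment masses, and any precursor that cleaves on both sides of the modified residue will show it. Good coverage is therefore the right test of her spectra.

The ordinary checks are enough. She should confirm that b15 and y16 are unshifted, that b16 and y17 carry the added oxygen, and that these matches fall within her usual mass tolerance. There is no reason to repeat the work at 4+.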